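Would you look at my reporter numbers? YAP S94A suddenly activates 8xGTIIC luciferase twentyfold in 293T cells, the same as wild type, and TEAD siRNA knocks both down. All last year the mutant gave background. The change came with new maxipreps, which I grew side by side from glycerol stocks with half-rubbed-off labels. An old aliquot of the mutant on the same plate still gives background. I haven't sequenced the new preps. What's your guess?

My guess is that your new S94A prep is really wild-type YAP. S94A disrupts TEAD binding, so full, TEAD-dependent activity fits wild type, and the old aliquot clears the cells and the assay. In order of likelihood:

1. The stocks were swapped or misread, or you grew wild type twice. The read will show a clean serine codon at position 94.
2. The stock or prep is a mixture. This could still give full activity if the reporter is saturated, and should show double peaks at that codon.
3. You picked up another active construct, such as S127A, which would show serine at 94 and a mutation elsewhere.

Send both new preps and the old aliquot for sequencing before using them again. Whole-plasmid sequencing will settle identity, while a Sanger trace across codon 94 makes a substantial mixture easy to see.

Meanwhile, retransform a little of the old mutant aliquot, grow a single colony, and verify the new maxiprep by sequencing and a reporter run. Don't go back to the doubtful glycerols. If the new prep unexpectedly reads as clean S94A, retransform it too, since minor contamination can escape sequencing.

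Make fresh stocks with freezer-proof labels, and flag every experiment that used either new prep.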